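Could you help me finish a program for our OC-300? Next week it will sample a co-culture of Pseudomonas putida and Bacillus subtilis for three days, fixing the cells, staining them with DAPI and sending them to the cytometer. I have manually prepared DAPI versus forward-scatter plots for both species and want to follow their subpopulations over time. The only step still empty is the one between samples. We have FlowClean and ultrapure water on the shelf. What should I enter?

Each plot will come from cells incubated in hardware that has just held the previous sample and its wash, so both can leave a mark.

Use FlowClean at 1%, although it is sold ready to use. With two water rinses, neat or 10% cleaner can distort DAPI fingerprints, probably because leftover protease and detergent attack the next cells. Neat cleaner also removes cells little better than water.

1. Mix 5 mL FlowClean with 495 mL ultrapure water.
2. After every measurement, wash the ports, syringe, chambers and tubing, including the cytometer connection.
3. Rinse that path twice with ultrapure water.

This recipe has a narrow evidence base, so check it before next week. For each species, alternate working-density culture and water blanks through the full workflow for about ten pairs. Percent carryover is 100 × blank concentration / preceding sample concentration. Expect about 1–4%, with 0.1% out of reach. Finally, confirm that the plots match your manual preparations and water-only washes within replicate variation, since a low blank cannot show that cells are unharmed.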